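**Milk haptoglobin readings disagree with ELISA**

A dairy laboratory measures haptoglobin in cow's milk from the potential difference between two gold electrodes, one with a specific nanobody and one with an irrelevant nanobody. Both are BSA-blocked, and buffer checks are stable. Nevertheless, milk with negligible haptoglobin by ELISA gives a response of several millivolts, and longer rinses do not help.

Examine the control's own potential against the reference electrode. Milk proteins may shift it without staying attached, and subtraction makes that look like haptoglobin. BSA does not reliably prevent this, and buffer checks miss it.

If the control moves, condition fresh electrodes of both kinds in 10 nM lysozyme in 1× PBS overnight at 4 °C, then rinse and establish new baselines. The remedy is not broadly validated, so confirm that negative milk leaves both within blank variation and that added haptoglobin moves only the sensing electrode.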